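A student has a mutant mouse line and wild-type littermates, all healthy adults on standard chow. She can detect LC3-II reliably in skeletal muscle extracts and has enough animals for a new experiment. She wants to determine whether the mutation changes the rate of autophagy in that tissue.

LC3-II is consumed by the same pathway that produces it, so its abundance alone cannot give a rate. The amount gained when turnover is blocked provides the estimate of flux.

**Question 1. What must she establish before comparing genotypes?**

She must show that the block works in her own fed wild types. She injects colchicine at 0.4 mg/kg, or vehicle, intraperitoneally at hours 0 and 24, and removes the tibialis anterior at hour 48. She loads plenty of protein, such as 100 µg per lane, and normalizes LC3-II to a loading control. Colchicine usually produces a clear gain without fasting, but for unknown reasons some laboratories see none. The pilot also supplies the variance for choosing group sizes, since five mice each is enough only for large effects.

**Question 2. How does the pilot determine her design?**

If LC3-II accumulates, she can study basal flux with fed vehicle and fed colchicine groups of each genotype. If it does not, that design could hide a real difference. A higher dose is unsafe, with 0.6 mg/kg potentially lethal. She therefore adds matching groups deprived of food during treatment, as she would if induced flux were her interest.

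She needs explicit approval beforehand, because a 48-hour fast can remove roughly 20% of body weight and reach humane endpoints. She provides water, monitors closely, and confirms accumulation with the shortest possible fast. The precedent is in males aged four to five months, and weaker animals may not tolerate it.

**Question 3. What does she calculate, and what may she conclude?**

After blotting the genotypes side by side, she takes the colchicine mean minus the vehicle mean for each genotype and diet. She then tests the genotype-by-colchicine interaction within each diet. Fasted differences demonstrate altered induced flux only. If fed wild types gained nothing, basal flux remains unresolved, although myotubes given 200 nM bafilomycin A1 for 3.5 hours may expose a difference. She corroborates findings with electron microscopy vesicle counts and checks transcription through LC3 mRNA. Because p62 can increase in fasted muscle, it is insufficient alone.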